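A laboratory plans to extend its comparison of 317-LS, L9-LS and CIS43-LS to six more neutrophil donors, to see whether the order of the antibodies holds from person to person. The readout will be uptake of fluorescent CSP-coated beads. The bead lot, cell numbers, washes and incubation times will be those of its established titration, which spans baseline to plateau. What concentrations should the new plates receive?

Use the concentrations from the established bead titration. The reason follows from what produces an uptake curve. Antibody concentration and the target's surface determine how much antibody binds, handling determines how much stays bound and how often targets meet cells, and the neutrophils turn those encounters into uptake. A dose range can be carried forward when the target and procedure stay the same.

It fails to carry forward when beads are replaced by live P. berghei sporozoites expressing P. falciparum CSP and spun onto neutrophils. Those are taken up robustly at 5 ng/mL, whereas bead uptake is largely lost below 100 ng/mL.

Here the target is the same lot of beads, treated in the same way. Only the donor changes, and donor variation is what the laboratory wants to measure. A series covering baseline to plateau leaves room to see it, while one centered on 5 ng/mL would spend most wells on background. Run the existing series with the usual negative controls, and rank the three antibodies within each donor.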